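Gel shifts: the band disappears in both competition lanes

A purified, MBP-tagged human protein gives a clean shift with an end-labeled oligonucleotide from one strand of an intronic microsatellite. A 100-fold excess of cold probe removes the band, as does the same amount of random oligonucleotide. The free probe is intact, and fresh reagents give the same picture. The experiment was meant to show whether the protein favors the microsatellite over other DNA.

Only one strand was tested, against a single large dose of competitor. A highly selective protein can give this pattern, so do not record it as nonspecific yet.

Consider the dose first. With probe saturating and protein limiting, expect about 1/(1 + x/r) of the band to remain, where x is competitor excess and r is the ratio of competitor to probe dissociation constants (Kd). Setting x to 100 and r to 10 leaves just 9%. Lowering the dose helps, but it cannot tell you whether you labeled the weaker strand. Resolve both problems by measuring affinities side by side.

1. Order both strands separately, anneal some to make the duplex, and include scrambles that preserve length and composition. The complementary strand is the essential addition.
2. Make versions with increasing numbers of repeats but the same overall length, and find where binding stops improving. One copy may bind too poorly to detect.
3. Attach the biotinylated DNAs to a surface plasmon resonance chip at equal, low density, near 60 response units. Run a blank, then twofold protein steps from 50 to 800 nM. Allow three minutes for association and ten for dissociation, and move the range until it brackets each Kd.
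4. Obtain Kd from equilibrium responses with R = Rmax × P/(Kd + P), where P is protein concentration. If simple kinetics fit, koff/kon also works. Express selectivity as a ratio of apparent Kd values, since repeats contain multiple sites. Where binding is too weak to fit, state only a lower limit for Kd.
5. Confirm that MBP alone does not bind and that any available binding-site mutant binds less. If chip and gel conflict, redo the gel using the best-binding DNA, subsaturating protein and a range of competitor amounts. Buffer and immobilization can also affect the comparison.

Until then, report DNA binding, competition by excess unrelated DNA, and an undetermined preference. How often this pattern conceals strong selectivity is unknown, and your panel may show similar affinities throughout. Skip it if you claim only DNA binding, and do not take it as proof of targeting in cells.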